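Can a disabled tool still do damage? To learn what a fly's neurons do, researchers silence them with tetanus toxin and give control flies an inactive version. Yet that version can dull behaviour too, possibly through indirect toxicity. Any control that shares some of a treatment's effect makes the total loss look smaller, and it takes untreated animals to show this.

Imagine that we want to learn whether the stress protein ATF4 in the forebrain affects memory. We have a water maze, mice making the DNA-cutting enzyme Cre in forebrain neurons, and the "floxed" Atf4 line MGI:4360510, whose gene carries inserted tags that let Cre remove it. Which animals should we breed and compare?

Tagged mice without Cre are the tempting choice, but they resemble the flies with inactive toxin, carrying equipment that is merely presumed harmless. If it impairs the gene, both groups could perform alike and ATF4 would seem irrelevant.

This particular allele has been found to fail without Cre, because its insertion damages the first site at which the gene's RNA is spliced. The evidence comes from one colony, but the brain is probably affected too.

So sequence the insertion junctions first. Then breed Cre-free mice with two tagged copies, alongside wild-type littermates, and compare ATF4 in their cultured neurons after inducing it with thapsigargin. Unless the levels match, use another, validated allele for the maze.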